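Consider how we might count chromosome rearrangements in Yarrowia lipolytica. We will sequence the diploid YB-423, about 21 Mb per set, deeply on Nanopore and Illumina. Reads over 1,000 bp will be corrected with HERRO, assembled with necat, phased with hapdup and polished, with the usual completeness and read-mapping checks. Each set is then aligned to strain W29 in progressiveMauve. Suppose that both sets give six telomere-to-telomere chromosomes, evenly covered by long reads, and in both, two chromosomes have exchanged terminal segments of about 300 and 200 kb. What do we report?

A chromosome in YB-423 is replicated and segregated during a short culture, then released and sheared during extraction. Shearing shortens it but does not exchange its arms. Library ligation occasionally joins unrelated fragments, but those chimeras have scattered junctions and cannot give deep support to the same two joins. The molecule entering the pore therefore retains the sequence order it had in the cell.

The more credible opportunity for an exchange comes afterwards, when the assembler might join different chromosomes at a shared repeat. Agreement between the two sets is not independent evidence, because hapdup derives both from one starting assembly. However, a false exchange would require two complementary misjoins, at which real reads would stop aligning or split, unless the repeat were longer than the reads. Yarrowia has a compact genome, and its transposons, roughly 6 to 10 kb at the larger end, are readily spanned in deep Nanopore data. Six complete chromosomes with even coverage and sound read mapping make this error unlikely. An exchange in only one homologue would likewise leave about half the reads disagreeing at each junction.

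The report should describe one reciprocal translocation relative to W29, present in both haplotypes and thus homozygous, exchanging terminal segments of about 300 and 200 kb. It counts as one rearrangement with two junctions per set. The chromosomes, breakpoint coordinates and numbers of uncorrected reads spanning each junction should accompany it. The comparison alone does not reveal whether the exchange arose in the YB-423 or the W29 lineage.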